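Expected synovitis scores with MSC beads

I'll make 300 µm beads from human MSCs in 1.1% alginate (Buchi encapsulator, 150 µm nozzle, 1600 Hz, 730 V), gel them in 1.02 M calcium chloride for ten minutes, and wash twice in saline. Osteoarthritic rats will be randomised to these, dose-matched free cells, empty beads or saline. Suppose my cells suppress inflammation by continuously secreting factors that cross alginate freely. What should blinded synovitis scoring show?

Alginate gels as calcium diffuses into each droplet, and the resulting beads can deliver secreted factors only while their cells live. Nozzle shear, vibration and voltage might stress MSCs, but exposure is brief, little current passes through the cells, and such settings are normally well tolerated. The gelling bath matters far more. At 1.02 M, calcium chloride is about ten times the usual concentration and roughly nine times physiological osmolarity. It penetrates a 300 µm bead within about a minute, so ten minutes of severe dehydration and calcium loading will probably kill or badly injure most cells. Washing cannot reverse that.

As written, expect the MSC beads to score close to empty beads, with little or no improvement over saline. Free cells, which escape the bath, should lower synovitis at least temporarily.

Check whether you meant 102 mM. Use about 100 mM buffered calcium chloride, and confirm viability and secretion a day later, before injecting. Healthy encapsulated cells should then score below both controls and may act for longer than free cells.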